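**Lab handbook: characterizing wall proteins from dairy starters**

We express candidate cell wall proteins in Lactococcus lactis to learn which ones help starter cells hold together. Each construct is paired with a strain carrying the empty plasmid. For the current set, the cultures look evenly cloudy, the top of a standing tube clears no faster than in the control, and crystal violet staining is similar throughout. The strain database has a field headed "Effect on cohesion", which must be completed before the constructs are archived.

Before entering "none", measure how quickly an intact pellet disperses. Settling depends on free cells meeting and building clumps, while crystal violet depends on attachment to the plate. A protein that holds cells together only after close packing can escape both.

1. Grow each strain to late exponential phase and dilute in growth medium to OD600 0.5, so that pellets contain comparable amounts of cells.
2. Spin 5 mL in identical 15 mL tubes at about 3,200 × g for 5 minutes at 4 °C. This forces contact.
3. **Leave the pellet and supernatant as they are.** Vortexing or resuspending would destroy what you want to measure.
4. Roll at 33 rpm at room temperature, giving every pellet the same gentle treatment.
5. At 0, 30, 45, 60, 90 and 120 minutes, read the OD600 of three 100 µL samples from the top. Released cells raise the reading.
6. Afterwards, resuspend completely and compare total OD, because poorer growth or lysis can imitate slow release.
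7. Perform at least three independent experiments, with four-hour settling tubes for comparison.
8. Calculate each experiment's area under the curve: AUC = Σ (tᵢ₊₁ − tᵢ) × (ODᵢ + ODᵢ₊₁)/2. Smaller areas mean more resistant pellets. Use one-way ANOVA and Tukey's test with experiments as replicates, since samples from one tube are not independent.

These settings have had little validation across species. For Lactococcus, first adjust the spin and timing until the control disperses gradually over several readings.

Enter a negative only if surface display is confirmed and the confidence interval for the AUC difference falls inside a margin set in advance. Record all three assays separately. Slow release suggests stronger cell associations, although packing or sticking to the tube may contribute. It does not establish bond strength, direct binding or a role in cheese.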